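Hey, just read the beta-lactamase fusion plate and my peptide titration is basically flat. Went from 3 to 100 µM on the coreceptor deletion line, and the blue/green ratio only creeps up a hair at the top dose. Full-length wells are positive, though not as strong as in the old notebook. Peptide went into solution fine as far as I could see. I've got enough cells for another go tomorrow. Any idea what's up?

My best bet is too little active peptide, compounded by a weak assay. Assuming it's a CCR5 N-terminal peptide, check that it's sulfated, especially at tyrosines 10 and 14. Unsulfated material dissolves fine but barely rescues, and acid or heat can strip the sulfates.

Tomorrow, use fresh stock in neutral buffer at 0, 30, 100, 200 and 400 µM, present from mixing throughout fusion. Include matched vehicle, Env-negative wells and full-length cells with and without the top dose, plus a proven lot if available. If this is cell-cell fusion run straight at 37°C, hold a duplicate plate with peptide at about 27°C for two hours before warming. Some Envs seem to need that time to engage the truncated receptor.

If full-length stays weak, suspect Env expression or substrate loading. Use fresh CCF2/CCF4 with probenecid, and subtract cell-free blanks before calculating ratios. If full-length recovers but rescue doesn't, stain the deletion line with an ECL2 antibody such as 2D7. Normal staining would justify replacing the peptide.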